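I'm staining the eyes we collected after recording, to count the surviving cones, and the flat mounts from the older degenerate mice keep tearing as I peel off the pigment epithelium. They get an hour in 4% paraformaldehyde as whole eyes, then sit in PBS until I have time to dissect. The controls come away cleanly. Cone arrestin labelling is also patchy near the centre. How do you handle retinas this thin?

I'd leave the pigment epithelium on, because it sticks to the retina once the outer segments are gone. Mount ganglion cell side up and image through by confocal, or bleach pigment with 3% hydrogen peroxide after checking on a spare eye that cone arrestin labelling survives.

For new eyes, remove the cornea and lens after ten minutes of fixation, finish the hour, and dissect that day. If you must peel, cut four petals first and work inward with a fine brush.

The patchiness may be real, since central cones often go first. With DAPI, a missing outer layer with torn edges suggests peeling damage. Try primary for three days at 4°C in 0.5% Triton, and co-stain for opsins, as sick cones can lose arrestin. Cryosections are the fallback.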